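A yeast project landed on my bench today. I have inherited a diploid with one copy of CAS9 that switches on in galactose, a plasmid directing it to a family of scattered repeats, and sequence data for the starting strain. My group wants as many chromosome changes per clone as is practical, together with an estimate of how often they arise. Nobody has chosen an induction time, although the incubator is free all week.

What matters most is which cells will be left to sample. A week of cutting should kill all but about one in a thousand, and most of those will no longer have CAS9. I might dismiss them as spontaneous mutants that were never cut, but spontaneous rates are the wrong guide. Cutting hugely increases loss of heterozygosity (LOH) and aneuploidy, and so probably creates its own escape route. Survivors end up with around three alterations, not including aneuploidy. A few hours of induction gives about the same number and leaves most cells alive, so the free week buys me very little.

My order of work will be as follows.

1. I will induce for two to four hours and then move the cells to glucose. I cannot assume that repeating the pulse helps, as that is untested.
2. If the group also wants continuous induction, I will seed about a thousand times as many cells and budget for an unchanged yield per clone.
3. I will genotype CAS9 without rejecting clones that lack it. Whatever removed it was selected, so that event gets a separate tally.
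4. I will get rid of the guide plasmid before analysis, because glucose does not fully silence Cas9.
5. I will sequence a trial batch, since my expectations come from few clones of one strain. A terminal deletion paired with a terminal duplication counts as one candidate rearrangement. Long reads or chromosome gels will confirm these and reveal balanced events.
6. I will check that deletion and duplication breakpoints nearly always lie in the repeats. Most LOH breakpoints will lie elsewhere, which alone is no proof of off-target activity.
7. I will report the rate as events divided by clones, using only the pulse and assuming one division. Cas9 may linger, so this is approximate. Continuous induction cannot supply a rate because I will not know when each lineage stopped cutting.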